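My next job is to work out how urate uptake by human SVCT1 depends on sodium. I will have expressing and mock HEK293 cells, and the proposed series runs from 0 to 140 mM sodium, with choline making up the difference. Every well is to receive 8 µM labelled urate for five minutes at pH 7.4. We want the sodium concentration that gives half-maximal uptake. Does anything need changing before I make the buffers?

This is a saturation experiment, so I should think about solubility. If I needed millimolar urate, neutral buffer would limit me, and I would check pH 10, where SVCT1 in these cells can keep its five-minute tracer activity. But my millimolar ingredient is sodium. Urate stays at 8 µM and dissolves comfortably, so alkali would gain me nothing. I'll confirm that uptake is linear with time, subtract mock uptake at each sodium concentration, and fit a Hill curve to the net rates. The buffers stay at pH 7.4.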